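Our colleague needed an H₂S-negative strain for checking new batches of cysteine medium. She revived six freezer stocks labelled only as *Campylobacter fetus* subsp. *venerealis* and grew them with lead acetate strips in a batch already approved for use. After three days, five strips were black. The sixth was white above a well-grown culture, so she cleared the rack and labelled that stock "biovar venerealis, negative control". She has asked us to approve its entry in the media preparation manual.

The sixth tube was discarded after only three days. At that age, around a fifth of intermedius cultures have yet to darken a strip, and healthy growth does not exclude them. By choosing the one white tube, she may have selected a slow producer. Used as a negative control, it could blacken in later runs and get good medium rejected.

The chance of this is pm/(pm + 1 − p), assuming no false positives, where p is the share of intermedius in the freezer and m is the fraction of them missed. If p were 0.8 and m were 0.2, it would be 0.16/0.36, which is close to even odds. Approval should wait for the following work.

1. Verify the freezer label by PCR, requiring nahE together with ISCfe1, preferably with ISC2 primers. Glycine tolerance is not a reliable substitute.

2. Regrow the candidate in the approved medium with a fresh strip, microaerobically at 37 °C in a sealed container. Add an uninoculated tube to reveal contamination, and authenticated strains of both biovars if she can borrow them.

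3. Inspect the strip at 72 hours, but withhold any negative verdict until five full days have passed. Most slow producers appear by then. Blackening on either occasion identifies intermedius and disqualifies the stock.

4. If the paper stays white, perform the L-cysteine transporter PCR. Accept the stock if it gives the 310 bp product of biovar venerealis. Reject it if it gives 714 bp, which indicates intermedius whatever the strip shows. She could also do this first and avoid waiting on an unsuitable candidate.

5. Enter the medium, both reading times and the PCR result in the strain record, including any disagreement.

The five-day endpoint has only a small evidence base. If we ever change to another H₂S medium, we should check the timing afresh against PCR-typed strains.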